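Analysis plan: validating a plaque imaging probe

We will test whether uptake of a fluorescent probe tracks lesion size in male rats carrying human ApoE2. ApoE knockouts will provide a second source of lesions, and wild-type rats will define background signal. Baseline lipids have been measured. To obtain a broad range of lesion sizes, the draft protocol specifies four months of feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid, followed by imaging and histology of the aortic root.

Diet amendment. The proposed Paigen feed will not be used. It can kill all knockouts within two weeks, apparently through pulmonary edema, and ApoE2 rats on a similar timescale, with fat emboli. Poor lipoprotein clearance is the likely cause. Wild-type rats tolerate it for months, so we could be left with only background controls. Chow will be the default, as knockouts develop mild root lesions on it by six months old.

Qualification of an alternative. If the probe requires larger lesions, a few rats of each susceptible genotype will receive a cholate-free Western diet for at least four weeks. All others will remain on chow. Gradual introduction will not substitute for this stage.

Staff will record breathing and activity at least twice daily from the outset, because deaths can occur without weight loss or abnormal liver tests. Lipids will be assayed at baseline, near day five and weekly. A continuing steep rise will end the diet, and labored breathing will require euthanasia.

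Any casualty will undergo prompt examination of the lungs, right ventricle, aorta and kidneys. Sections will be frozen for Oil Red O, since paraffin processing extracts lipid. Edema or emboli will disqualify the feed.

Reference measurement. Ten sections will be collected about 180 µm apart through the aortic valve. Each rat's score will be the mean of 100 × stained plaque area / root area. We will regress probe signal on that score, adjusting for genotype. Chow groups of every genotype will show whether the feed added disease.

Uncertainty. The lethality evidence is from male Sprague Dawley rats in a single laboratory, other laboratories' findings vary, and no safe fat level is known. We will therefore verify survival in our own lines and continue monitoring after qualification, since later deaths remain possible.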